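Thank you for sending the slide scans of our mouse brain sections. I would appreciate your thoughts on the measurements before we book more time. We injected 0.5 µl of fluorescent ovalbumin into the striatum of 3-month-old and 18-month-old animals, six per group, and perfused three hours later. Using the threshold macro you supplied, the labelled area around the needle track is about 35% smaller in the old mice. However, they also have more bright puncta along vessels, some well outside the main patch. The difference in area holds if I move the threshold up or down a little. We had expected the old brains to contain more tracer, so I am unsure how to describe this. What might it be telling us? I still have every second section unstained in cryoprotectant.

The likeliest reading is that tracer spreads less through old tissue and more is retained along vessels. That is compatible with impaired clearance, because thresholded area measures spread, and a smaller patch can hold as much tracer or more. First, though, check what the puncta are:

- Lipofuscin is abundant at 18 months and could mimic tracer. Image the contralateral striatum, or ideally an uninjected old brain, at identical settings. Puncta that also glow in unused channels are probably autofluorescence.
- Perivascular macrophages readily take up ovalbumin. Stain spare sections for CD206 and laminin to distinguish cellular uptake from deposits in vessel walls, adding Iba1 for microglia. Test any lipofuscin quencher on one section first, as it may dim the tracer.

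Before booking, use the existing scans, if unsaturated, to measure background-subtracted integrated intensity across the series and intensity against distance from the track, with one value or profile per animal. Similar or higher totals with a steeper decline support restricted spread. Lower totals should prompt a check for reflux along the track or leakage into white matter or ventricle.

For now, I would write that "aged mice showed a 35% smaller labelled area and more vessel-associated fluorescent puncta at three hours." A claim about clearance would need an early group, at about 15 to 30 minutes, to establish the amount delivered.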